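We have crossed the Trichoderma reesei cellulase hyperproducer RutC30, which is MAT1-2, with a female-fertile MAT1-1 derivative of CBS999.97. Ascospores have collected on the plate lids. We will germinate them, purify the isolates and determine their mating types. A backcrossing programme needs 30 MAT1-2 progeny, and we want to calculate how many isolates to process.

Meiosis makes both types equally, but we count survivors. If MAT1-2 and MAT1-1 spores survive with probabilities a and b, the recovered MAT1-2 fraction is p = a/(a + b). This equals one half only when a = b, and random picking changes neither probability.

RutC30 is heavily mutagenized and rearranged, which plausibly lowers a, although that explanation is unproven. For this pair, expect roughly a quarter MAT1-2. Check by typing 50–100 unselected isolates, taking every germling per plate. Do not estimate p from high secretors, because their share is p multiplied by an enrichment factor.

Among n independent isolates, the MAT1-2 count is binomial, with mean np and variance np(1−p). Obtaining 30 therefore takes 30/p isolates on average. A normal approximation with continuity correction gives about 95% assurance when

np − 1.645√(np(1−p)) ≥ 29.5.

Planning with p = 0.27 gives n = 142, and a cautious lower limit of 0.22 gives 176. Divide by the establishment rate to obtain the germlings required. Sixty isolates would supply only about 16.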